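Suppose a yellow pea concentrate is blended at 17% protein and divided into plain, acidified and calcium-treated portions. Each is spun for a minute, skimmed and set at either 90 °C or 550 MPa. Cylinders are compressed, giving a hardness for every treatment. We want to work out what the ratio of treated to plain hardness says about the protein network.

Begin with blending, which introduces air. Bubbles escape from a fluid during spinning, but acid or calcium can create a weak gel that holds them. Heat subsequently coarsens them, and pressure shrinks them. Large voids therefore tend to occur where coagulant and heating coincide.

As a rough model, write hardness as H = N × D, where N is the flawless gel's hardness and D falls below one as defects grow. Dividing treated by plain gives H/H₀ = (N/N₀) × (D/D₀). One measured ratio cannot determine two unknowns.

We need a second measurement that mostly follows the network. Tiny oscillations do not open cracks, so measure the storage modulus G′ at 1 rad/s, in the linear range, with a roughened plate. For independent evidence about D, photograph cut sections of every treatment.

It follows that H/H₀ below one, with steady G′ and larger voids, implicates D. If H and G′ both fall without voids, N has plausibly fallen.

This reasoning is only qualitative, since coarse aggregation can also alter fracture. Check it by degassing before adding coagulant and seeing whether voids recede and hardness recovers.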